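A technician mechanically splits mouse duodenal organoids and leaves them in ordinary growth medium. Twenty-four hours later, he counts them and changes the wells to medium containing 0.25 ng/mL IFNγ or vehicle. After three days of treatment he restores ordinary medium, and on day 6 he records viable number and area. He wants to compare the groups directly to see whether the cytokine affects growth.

1. When would such a comparison mislead?

It misleads when IFNγ reaches fragments within minutes of disruption, because reduced establishment then resembles growth inhibition. At this dose, 90 minutes of cytokine-free recovery avoids that loss.

2. Does that concern apply to his plate?

It does not, because his fragments had a full day to recover. His three-day treatment also stops before the five days that can deplete stem cells.

3. How should he analyze the measurements?

He should compare treated wells with vehicle wells as intended, reading number mainly as survival and area as growth.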